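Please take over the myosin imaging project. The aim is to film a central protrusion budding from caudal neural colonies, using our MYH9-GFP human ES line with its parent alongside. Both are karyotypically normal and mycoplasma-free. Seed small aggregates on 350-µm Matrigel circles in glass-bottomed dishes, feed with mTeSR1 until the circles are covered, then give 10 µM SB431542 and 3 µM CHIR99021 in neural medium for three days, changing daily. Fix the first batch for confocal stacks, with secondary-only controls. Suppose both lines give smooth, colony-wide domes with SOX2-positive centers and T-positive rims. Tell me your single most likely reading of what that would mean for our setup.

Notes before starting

I need to explain why the whole colony would rise when only its center should bud. The MYH9 tag could disturb contractility, but the untagged parent makes the same shape, so I can set that aside. With normal karyotypes and no mycoplasma, I should be looking at something both lines experience in the dish.

Could the induction be wrong? SOX2 alone doesn't prove neural identity, since pluripotent cells express it too. Still, a T-positive rim around a SOX2 center says that CHIR is active and the cells can distinguish edge from interior. Daily changes make exhausted compounds unlikely. I have little reason to start adjusting doses.

Matrigel might loosen from glass over several days, letting a contracting sheet lift into a blister. That remains possible, although I would expect some peeled edges, lopsided colonies or empty circles. Consistently smooth domes fit it less well, and the stacks will already show whether there is fluid underneath.

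What bothers me is waiting until the circles are covered. The diameter stays at 350 µm, but the cells keep dividing for another three days. At roughly one doubling a day, that could mean up to eight times as many cells on a footprint that was already full. Aggregates also thicken while they spread, so coverage may arrive after the middle has begun piling up. A local bud needs a surrounding region that stays comparatively low and can squeeze or constrain the center. If everything is crowded before those regions acquire different mechanics, growth should push the entire colony upward, while the exposed rim can still turn on T.

My reading is that our colonies are too crowded at induction, so overgrowth swamps the protrusion despite working radial patterning. I'm moderately confident, and solid, multilayered domes would strengthen that view. Before filming, I'll run one batch with induction started earlier, at about half coverage, beside the present schedule, leaving the medium and circle size alone.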